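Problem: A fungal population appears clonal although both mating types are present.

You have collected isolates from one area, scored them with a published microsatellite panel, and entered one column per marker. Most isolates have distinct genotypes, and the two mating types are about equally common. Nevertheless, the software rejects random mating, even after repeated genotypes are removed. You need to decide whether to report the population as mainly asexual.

Check first: Two columns may describe the same stretch of DNA. Panels developed without a reference genome can contain nested or overlapping markers. These are inherited together even under random mating, yet the permutation test shuffles them separately. The standardized index of association, r̄d, then looks too high. Clone correction leaves this bias in place, and adding isolates makes false rejection more likely.

Among L equally variable markers, m perfectly redundant pairs add roughly m / [L(L−1)/2]. One such pair among seven markers adds about 0.05, or less if the association is incomplete.

Remedy:

1. Align the primers or flanking sequences to an assembly. Group markers that are nested, overlapping or adjacent, remembering that separate contigs may still be linked.
2. If there is no assembly, provisionally clone-correct, cross-tabulate alleles and run `pair.ia` in poppr. A constant size difference suggests one repeat scored twice. Outstanding pairs only suggest linkage, so report their removal as a sensitivity analysis.
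3. Keep one marker per group. Choose by scoring reliability, then completeness, then diversity.
4. Rebuild the multilocus genotypes from those markers, confirm that the genotype accumulation curve levels off, and clone-correct afresh.
5. Run `ia` with 999 permutations on the full and clone-corrected data. Base your conclusion on the clone-corrected result.
6. Swap in the other member of each pair and repeat. The conclusion should stay the same.

Reading the outcome: If significance appears only when both members of a pair are included, marker redundancy is the likely explanation. If it survives pruning, clonality remains possible, but so do mixed lineages and recent admixture. Test within lineages where numbers allow, and check ancestry with genome-wide SNPs, because a small panel can miss admixture.

You can skip pruning if the markers are known to be unlinked or you only need to tell clones apart.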